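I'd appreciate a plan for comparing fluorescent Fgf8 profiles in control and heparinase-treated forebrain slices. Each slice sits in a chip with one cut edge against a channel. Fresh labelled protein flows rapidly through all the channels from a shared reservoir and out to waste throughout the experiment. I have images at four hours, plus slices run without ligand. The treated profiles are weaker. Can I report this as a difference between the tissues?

Profiles like these arise from what a source supplies and what the tissue does with it. A soaked bead holds a finite load that altered tissue can deplete, making late comparisons ambiguous. Your channels are continuously replenished from one reservoir, so both groups face the same concentration throughout. Go ahead with the direct comparison. Subtract the ligand-free background, average intensity in 10 µm strips from the channel, and scale everything to one control reference. Compare areas and fitted decay slopes, and report differences as tissue effects at four hours.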